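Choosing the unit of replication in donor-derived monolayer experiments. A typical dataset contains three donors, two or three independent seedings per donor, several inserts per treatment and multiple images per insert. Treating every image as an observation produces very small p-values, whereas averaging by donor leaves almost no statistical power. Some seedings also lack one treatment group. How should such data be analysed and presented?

Average the images to one value per insert, then fit a mixed model that respects the donor and seeding structure. The insert is the experimental unit because it receives the treatment, but the donor is the unit for claims about people in general. Images only improve the measurement of each insert, so counting them as independent produces spuriously small p-values.

A practical approach is to average the replicate inserts too, leaving one value per treatment per seeding, log-transformed if effects are proportional. With only three donors, between-donor variance is poorly estimated, so I would treat donor as fixed and seeding as random. In R, this is lmer(y ~ treatment + donor + (1 | seeding)), with a unique label for every seeding and Kenward-Roger degrees of freedom. Treatments are then compared within six to nine seedings, which recovers useful power, but the conclusion applies to these three donors. Check whether their responses differ by adding a treatment by donor interaction.

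For a population claim, calculate each donor's mean within-seeding difference from control and run a one-sample t-test on those three values. Pairing removes baseline variation, but the interval will often remain wide. That is a real limit of the data, and more donors will help far more than more images or inserts.

Keep the incomplete seedings, since the mixed model handles them without imputation, provided the gaps are unrelated to the outcome. If a treatment destroyed the monolayer, report that as a result. Repeat the analysis on complete seedings as a check. If the model fits poorly, use ordinary regression with seeding as a fixed block.

Plot inserts as faint points and seeding means as larger ones, joining control and treatment within each seeding and giving each donor its own panel. Report effect sizes with 95% confidence intervals, use Dunnett's adjustment for several treatments against one control, and state the numbers of donors, seedings, inserts and images separately.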